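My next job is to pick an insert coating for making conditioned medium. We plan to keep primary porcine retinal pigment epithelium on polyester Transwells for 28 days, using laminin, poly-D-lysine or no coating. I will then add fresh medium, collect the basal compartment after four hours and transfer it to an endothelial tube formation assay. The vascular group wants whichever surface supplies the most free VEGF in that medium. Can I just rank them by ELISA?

Four-hour VEGF would mislead me if I were judging membrane polarity. In these day-28 cultures in 10% serum, the basal:apical ratio is about even on laminin and inverted on poly-D-lysine, although bestrophin-1 is properly basolateral.

Here, though, soluble VEGF is the product, and I am making no claim about polarity. The endothelial cells receive only what is in the harvested medium, whatever the reason one surface yields less. I will keep collection volumes equal, measure basal VEGF by ELISA and choose the highest-yielding surface, even if that is the bare insert.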